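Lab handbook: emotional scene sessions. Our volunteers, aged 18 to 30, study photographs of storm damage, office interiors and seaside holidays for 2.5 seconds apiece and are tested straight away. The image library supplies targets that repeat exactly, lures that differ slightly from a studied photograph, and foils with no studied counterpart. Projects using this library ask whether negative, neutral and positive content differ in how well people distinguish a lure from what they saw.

A lure can be called "new" by someone who has failed to bring its original to mind. An old/new test pools those trials with detected changes, so steps 1 and 3 matter most.

1. Provide three keys and read this instruction verbatim: "Press old for an identical picture, similar for one resembling a picture you studied, and new for a completely new picture." The extra key gives noticed changes their own response, and fixed wording limits differences in interpretation.

2. Put foils in all three categories. Offices may seem alike even without a specific memory, so each category needs its own baseline.

3. Compute P(similar | lure) − P(similar | foil) for each volunteer and category, and enter it into a repeated-measures analysis. Declare it the primary outcome beforehand, because scoring by "new" can reverse the order of emotional and neutral scenes.

4. Compute P(old | target) − P(old | foil) separately. This measures recognition, which can be nearly level across categories even when lure discrimination differs.

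5. Record P(new | lure) − P(new | target) as a link to the older literature, never as success. Expect roughly 10–20% with three keys, against about half with two.

6. Print the complete response table, because it helps explain a low score. Lures shifting toward "old" suggest confusion with the original, and lures shifting toward "new" suggest retrieval failure. Targets often called "similar" suggest the key is being used for "unsure."

7. Have independent raters judge valence and arousal for every image, including foils so that baseline correction stays possible. Within each valence, compare high- and low-arousal halves matched on valence ratings. Negative images are often more arousing, and arousal may itself increase "similar" answers.

8. Pilot any change of timing or population. Support for this procedure is narrow, direct evidence comparing response formats is lacking, and an emotional advantage may vanish at exposures of a second or less. Two keys remain reasonable for standard signal detection measures or when older volunteers need a simpler task.

9. Describe the outcome as behavior, since neither lure score directly measures neural pattern separation.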